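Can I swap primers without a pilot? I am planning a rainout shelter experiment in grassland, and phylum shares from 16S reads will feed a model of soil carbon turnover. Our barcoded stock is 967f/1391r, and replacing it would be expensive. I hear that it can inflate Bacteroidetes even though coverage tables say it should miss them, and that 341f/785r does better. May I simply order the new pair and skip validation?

Check a few extracts before spending the money. In forest soil with annealing at 53°C, 967f/1391r gives Bacteroidetes a larger share than qPCR does, despite poor predicted coverage. There, 341f/785r beats it on coverage, richness and qPCR agreement. That makes the new pair a good prospect for grassland, where you should watch for the same excess.

A coverage table cannot decide this. It counts database sequences passing a cutoff, while your model takes read shares, which depend on how each group amplifies relative to the others. The forest excess might be a real amplification advantage, or it might come from an overly strict cutoff together with qPCR counting too few.

1. Shortlist your current pair and 341f/785r. Prediction is useful here, since 3′ mismatches impair extension and cause real losses.

2. Score both by total mismatches and by PrimerProspector's weighted score: 0.40 × non-3′ mismatches + 1.00 × 3′ mismatches + 1.00 × non-3′ gaps + 3.00 × 3′ gaps, plus 3.00 if the final base mismatches. Lower is better. The two flag different gaps, and the simple count sometimes fits the reads better.

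3. Sequence a few replicated extracts, from sheltered and open plots, with each pair.

4. Run qPCR on those extracts for total bacteria, dominant groups and groups predicted to be missed. You can use plasmid standards from 10³ to 10⁸ copies per μL, with EUB338f/EUB518r and Bact1369f/Prok1492r for totals.

5. Divide group copies by total copies, and flag read shares that are either higher or lower by more than replicate variation.

6. If a group in your model is flagged, put a mock community through sequencing and qPCR, and replace whichever primers miss its known composition.

Buy the new barcoded set if it offers the better combination of qPCR agreement, richness at equal depth and few organelle reads.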